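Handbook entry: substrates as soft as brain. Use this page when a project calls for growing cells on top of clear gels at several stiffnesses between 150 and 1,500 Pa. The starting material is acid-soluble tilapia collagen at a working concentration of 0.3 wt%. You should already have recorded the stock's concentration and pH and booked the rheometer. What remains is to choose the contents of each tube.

1. Crosslink with one mole of NHS per ten moles of EDC. This matters most, because familiar ratios of 0.5–1 make stiffness hard to predict.
2. Choose final EDC concentrations from 22 mM (about 150 Pa) to 100 mM (about 1,500 Pa). Stiffness climbs steadily, then flattens without dropping. At 10 mM, expect no stable gel.
3. Leave out neutralizing buffer, since it encourages fibrils that cloud the dish.
4. Check 22, 50 and 100 mM by rheometry at constant salt, because these guide values come from a single laboratory's collagen.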